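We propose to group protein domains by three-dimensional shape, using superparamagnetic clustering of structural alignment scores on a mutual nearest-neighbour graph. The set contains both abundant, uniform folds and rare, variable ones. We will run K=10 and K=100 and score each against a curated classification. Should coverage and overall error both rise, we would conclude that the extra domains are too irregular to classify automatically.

Review: This inference assumes that widening admission leaves existing members untouched. Whenever the widening is done by recomputing everything, their results can change as well. Your abundant folds will have more edges at K=100, and any mistakes this causes would be charged to the rare domains.

In sequence clustering, previously placed proteins can generate most of the added errors, probably through blurred family boundaries, while newly placed ones are usually right. Whether shapes behave likewise is untested here.

Please report errors separately for domains clustered in both runs, only at K=100, and only at K=10. Your conclusion requires poor accuracy in the second group. If the first deteriorates instead, try increasing K through 2, 6, 20, 64 and all neighbours, freezing leaf clusters at each round and passing on one central representative of each with the unassigned domains.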